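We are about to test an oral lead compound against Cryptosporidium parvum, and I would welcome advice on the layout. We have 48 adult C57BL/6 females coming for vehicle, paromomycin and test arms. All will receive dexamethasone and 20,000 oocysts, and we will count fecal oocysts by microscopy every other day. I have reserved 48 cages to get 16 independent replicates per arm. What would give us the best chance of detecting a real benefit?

Reserve twelve cages and keep four mice in each throughout. Living alone can weaken this infection enough to cost more power than independence buys. Plan on over nine in ten grouped controls shedding, but fewer than six in ten isolated ones, with output many times lower. The cause is unknown and these figures rest on limited evidence, so check them in a pilot.

1. Randomize four whole cages to each arm, blocking by shipment if there are several.
2. Mark every mouse and sample her individually, either directly or during ten minutes in a clean beaker. Cagemates can differ enormously.
3. Calculate the independent sample size from your grouped pilot, then multiply by 1 + 3ρ for several plausible within-cage correlations. If ρ is 0.2, your 16 mice are worth ten independent ones. Add cages if needed.
4. Analyze each animal's log(mean count + 1) with a random cage effect, keeping nonshedders.
5. Before interpreting either drug, confirm that vehicle mice shed as planned, and check some slides, including negatives, against quantitative PCR.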